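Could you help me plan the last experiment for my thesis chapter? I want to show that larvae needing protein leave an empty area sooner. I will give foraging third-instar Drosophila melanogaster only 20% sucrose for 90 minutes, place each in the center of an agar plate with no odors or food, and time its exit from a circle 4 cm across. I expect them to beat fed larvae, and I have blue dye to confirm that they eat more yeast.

Short exit times arise when larvae crawl fast and straight, as they do after this treatment. But the treatment leaves them thirsty as well as short of protein, and they drink about twice the usual amount. Water alone returns their crawling to near fed levels, so thirst is the likely driver, and a gut full of blue yeast cannot establish your claim.

Use your dye for two separate 15-minute assays, one with water and one with yeast. Then prepare a single sucrose-treated batch for the circle test. Put half on water and half on fresh 20% sucrose for 15 minutes, using the same brief rinses. Take fed larvae through equal handling, and time all three groups in one session.

A return to fed exit times only on water implicates water balance or sugar load. A return in both halves points to handling or elapsed time, and no return makes refeeding protein the next test.

Base the chapter's protein claim on yeast intake, and present the faster crawling as a separate result that likely involves thirst.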